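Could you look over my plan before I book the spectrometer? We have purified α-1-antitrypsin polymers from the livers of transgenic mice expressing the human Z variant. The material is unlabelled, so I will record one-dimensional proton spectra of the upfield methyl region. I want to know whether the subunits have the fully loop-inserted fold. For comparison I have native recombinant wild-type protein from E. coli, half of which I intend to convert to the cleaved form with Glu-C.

The detail that matters most is the Glu-C digest. That enzyme cuts the reactive loop at P5–P4, so the strand entering sheet A lacks four residues. Methyl peaks around the base of the sheet move by up to about 0.3 ppm, and a fully inserted polymer would appear to have a distinctive fold. Use chymotrypsin, which cuts at P1–P1′ and gives a full-length strand. Much of your antitrypsin will be lost as covalent complex, but the correct cut is worth that cost.

1. Start with plenty of Z monomer, glycosylated as much like the liver material as possible. Your bacterial protein differs in both variant and glycosylation.
2. Pilot the digest, since protease activity varies. Use about 1 mole of bovine chymotrypsin per 1.5 moles of antitrypsin, overnight at 37 °C.
3. Scale up, then stop the reaction with an inhibitor cocktail covering serine proteases.
4. Separate the products by anion exchange in 20 mM Tris, pH 8.0, with a 0–1 M NaCl gradient.
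5. Pool fractions that show cleaved protein on SDS-PAGE without complex or intact monomer. Confirm the cut by mass spectrometry.
6. Record reference and polymer in the same buffer at the same temperature. Both tolerate 328 K, which sharpens the polymer lines.
7. Compare the upfield signals of valines 145, 173, 311 and 321.

If you can spare some Z monomer, digest it with Glu-C as a second reference. Any mismatch with the polymer that appears only against this sample comes from strand length.

Keep your conclusion modest. The best support for this approach comes from small heat-induced polymers, while the evidence for liver material rests on a few one-dimensional peaks, so check every reporter you can resolve. Agreement identifies the fold of the subunits but says only indirectly how they are joined.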